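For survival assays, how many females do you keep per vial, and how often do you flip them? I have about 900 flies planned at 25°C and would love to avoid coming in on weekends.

I'd keep 15 females per standard 25 mm vial and flip on Monday, Wednesday and Friday. That is a common schedule at 25°C, and the three-day weekend gap is fine on good food. For 900 flies it means 60 vials, or roughly one to two hours per session including scoring.

Ten per vial is better if your food turns soupy with larvae, though it takes you to 90 vials. Twenty saves work and is reasonable on firm food. Whichever you choose, keep it the same across groups and aim for 100 to 150 flies per condition.

Rear the flies at a controlled larval density, collect those emerging within a 24-hour window, and let them mate for two days before sorting under brief CO2. After that, tip them without anaesthetic. Setting up on a Monday or Tuesday lets you spot handling losses before the first weekend.

The weekend risk is greatest in the first two or three weeks, when females lay heavily and larvae churn the surface. Flip late on Friday and early on Monday, use fresh food at room temperature with no condensation, and leave off live yeast. Keep humidity around 60% so the food doesn't shrink, with a 12-hour light and dark cycle. Laying the vials on their sides helps keep frail old flies from getting stuck.

Score deaths at every flip, record escapees and accidental deaths as censored, and note any corpses carried into the new vial so that you don't count them twice. Rotate tray positions as you go. Expect a median of roughly 50 to 70 days for many healthy strains, and plan cover for about three months.

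The exception is a fast assay such as starvation, oxidative stress or acute infection, which needs scoring at least daily and often two or three times a day. Start those on a Monday, and pilot a few vials first to see whether they finish by Friday.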